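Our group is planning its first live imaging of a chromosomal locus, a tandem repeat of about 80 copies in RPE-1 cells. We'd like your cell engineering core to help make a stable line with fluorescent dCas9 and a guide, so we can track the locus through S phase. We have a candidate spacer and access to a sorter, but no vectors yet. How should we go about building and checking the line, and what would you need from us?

I'd build a low-expressing dCas9 line first and then add the guide, since excess free protein is the usual reason spots are invisible. Eighty copies should be workable. Allow roughly two to three months.

1. Test the spacer transiently before committing, with telomere and non-targeting guides as controls. Try one or two backup spacers alongside.
2. Use lentiviral dCas9-GFP or dCas9-mNeonGreen under a weak or Tet-inducible promoter. Transduce at an MOI of about 0.3, sort dim positive cells, and bank this parent line.
3. Add a separate U6 guide vector with an optimised imaging scaffold, at a higher MOI because guide is often limiting. Use blasticidin or a fluorescent marker, as hTERT RPE-1 cells are often already resistant to puromycin and hygromycin.
4. Sort single cells into conditioned medium and screen 20 to 30 clones by imaging, choosing for spot contrast. Freeze two or three early.

Expect two spots in G1, which may become doublets after replication. Confirm their identity by DNA FISH, and check karyotype, mycoplasma status, growth and EdU profile against the parental cells. Bound dCas9 can impede replication at repeats, so also check for 53BP1 or γH2AX at the locus and, if timing is your readout, compare it with unlabelled cells.

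I'd add a dim red PCNA marker to stage S phase. Start with small z stacks every 5 to 10 minutes, and confirm that imaged cells still divide. If the spots are too faint, SunTag or an MS2-tagged guide gives more signal, at the cost of a bulkier complex.

From you, we'd need:

- The spacer, PAM, locus coordinates and number of perfect matches, both in the repeat and elsewhere.
- Low-passage, authenticated, mycoplasma-free cells, with any existing resistances listed.
- Your microscope's channels and the time resolution you need.
- Your lentiviral biosafety approval status.

Send the spacer and coordinates first, so we can check them before any vectors are ordered.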